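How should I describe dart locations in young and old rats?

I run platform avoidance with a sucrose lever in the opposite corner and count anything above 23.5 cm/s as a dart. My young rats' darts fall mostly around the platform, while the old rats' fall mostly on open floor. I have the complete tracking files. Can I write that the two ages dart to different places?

Relabel every dart with about 1 s of track added at each end before writing that. Rats speed up and slow down below your cutoff, so a detected dart can miss both origin and destination. Both ages could be running from lever to platform and simply peaking at different points.

Score the original and lengthened paths as platform, lever, both or neither, and report the age comparison each way. The originals locate fast movement, while the longer paths reveal routes. Check on video that one second captures departure and arrival.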